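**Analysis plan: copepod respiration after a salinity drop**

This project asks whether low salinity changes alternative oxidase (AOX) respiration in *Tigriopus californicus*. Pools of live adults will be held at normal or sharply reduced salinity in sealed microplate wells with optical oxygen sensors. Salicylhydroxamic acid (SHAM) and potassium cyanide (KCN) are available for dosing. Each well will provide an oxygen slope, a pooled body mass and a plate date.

Each salinity will include vehicle, SHAM, KCN and combined treatments, with ten wells apiece, matching blanks and identical timing. The primary outcome will be apparent AOX capacity, defined as rate(KCN) − rate(KCN + SHAM). We will compare it through the treatment-by-salinity interaction, adjusting for mass and date.

We will not interpret vehicle minus SHAM as AOX's contribution, because either compound alone can elevate consumption in unstressed animals, and losing that elevation under stress could mimic AOX activation. Since support for this effect is mixed, we will test each compound against vehicle at both salinities.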